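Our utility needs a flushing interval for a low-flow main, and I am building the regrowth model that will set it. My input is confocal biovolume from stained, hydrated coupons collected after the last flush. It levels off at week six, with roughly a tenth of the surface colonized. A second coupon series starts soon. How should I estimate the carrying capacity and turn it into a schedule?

Check that the plateau is real by viewing your biggest clusters in XZ and YZ and comparing biovolume with cell counts. Despite low coverage, clusters may fluoresce only around their edges, hiding severalfold growth and making your fitted capacity too low.

In the next series, image half of each coupon. Sonicate, scrape and rinse the other half, then determine cells per area by flow cytometry. If cores are dark and counts keep climbing after week six, fit the model to counts. Hold off on the schedule until you have that comparison.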